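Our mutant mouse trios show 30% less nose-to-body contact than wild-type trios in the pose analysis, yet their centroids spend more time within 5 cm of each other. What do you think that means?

I'd first suspect that noses are being lost when the mice crowd together. Many pipelines score a missing nose as no contact, while centroids survive, so mutants that huddle more can appear to investigate less.

These are the possibilities, in the order I'd check them:

1. Contact is being missed. Plot the fraction of missing or low-confidence noses against distance to the nearest mouse for each genotype, before interpolation. If mutants lose more frames at close range, treat those as unknown and score them manually, since simply dropping them still biases the result.
2. The mutants really stay close but investigate less. Resting side by side or sharing a corner would do this. Split proximity by speed and location, then compare contacts per active approach.
3. The contact threshold fits one genotype poorly. If size or posture differs, distances between landmarks will too. See whether the effect survives scaling to body length and thresholds from about 1 to 3 cm.

The deciding test is to have someone blind to genotype score about 50 short, randomly chosen proximity clips per genotype, spread across trios. If the deficit persists by eye, you have evidence for reduced investigation despite greater proximity. If it disappears, the pipeline produced it. Either way, use the trio as your statistical unit, because its members aren't independent.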